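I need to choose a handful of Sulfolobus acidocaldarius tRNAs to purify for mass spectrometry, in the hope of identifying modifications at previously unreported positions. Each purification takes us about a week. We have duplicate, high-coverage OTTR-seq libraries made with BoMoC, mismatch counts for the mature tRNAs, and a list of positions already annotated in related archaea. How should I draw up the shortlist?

Build your shortlist from sites exceeding 10% misincorporation at G or C, or 5% at A or U, that also have adjusted p < 0.05. Obtain the p-values by testing against the upper quartile of rates for the same reference base, with Benjamini–Hochberg adjustment.

The higher G/C bar is what protects your bench time. Ordinary error at those bases often runs past 5%, repeats in duplicates and survives even base-specific testing. If you used 5% everywhere and then subtracted annotated positions, your supposed discoveries would be enriched for that error.

Hold significant sites that miss their bar in a moderate-confidence reserve, as some may be partially modified. From the main list, discard signals matching the recurring shadows seen beside strong modifications or within short repeats in mapped tRNAs. Then favor abundant tRNAs whose unannotated sites clear the bar comfortably.

The cutoffs come from limited experience with one protocol. Before purifying anything, view your rates on a log scale for each base, and move its cutoff up if background commonly crosses it.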